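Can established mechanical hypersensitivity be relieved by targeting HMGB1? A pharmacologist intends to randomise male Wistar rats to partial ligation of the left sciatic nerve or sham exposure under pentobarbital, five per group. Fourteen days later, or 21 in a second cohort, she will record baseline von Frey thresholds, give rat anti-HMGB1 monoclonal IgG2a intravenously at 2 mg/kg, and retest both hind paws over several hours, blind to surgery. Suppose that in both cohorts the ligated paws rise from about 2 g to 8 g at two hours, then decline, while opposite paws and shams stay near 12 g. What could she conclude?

A von Frey threshold tells me the force at which a rat pulls its paw away, so it can rise because the paw is less sensitive or because the rat is drowsy or weak. Sedation or weakness sufficient to quadruple a threshold should also show in the opposite paws and the shams. Those stay near 12 g, so provided the filaments extend above that, I can set general impairment aside.

What would I see if binding HMGB1 did nothing? Every rat gets the antibody, so I have to consider the injection and the immunoglobulin themselves. Restraint and a needle can cause stress analgesia, but that is usually strongest within minutes and fades within roughly an hour, which fits poorly with a peak at two hours. Immunoglobulin can dampen inflammation regardless of its target, but that generally takes doses hundreds of times higher. Here about half a milligram of rat IgG joins a circulating pool of very roughly 50 to 100 mg. Neither seems capable of restoring 6 g of a 10 g deficit, and I would expect an irrelevant antibody to leave the ligated paws near 2 g.

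Could the rats simply be recovering, or getting used to the testing? Recovery would not come and go within hours, and habituation should give a drift, whereas she sees a large rise and fall in two separate cohorts.

She could therefore conclude that a single 2 mg/kg dose of this antibody partly and temporarily relieves established mechanical hypersensitivity in male rats, at both two and three weeks after ligation, without evidently changing normal thresholds. Neutralisation of HMGB1 is much the likeliest explanation. An isotype-matched control in ligated rats would test that attribution directly, and I would expect it to support her reading. The result does not show where the antibody acts or whether repeated dosing would give lasting relief.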